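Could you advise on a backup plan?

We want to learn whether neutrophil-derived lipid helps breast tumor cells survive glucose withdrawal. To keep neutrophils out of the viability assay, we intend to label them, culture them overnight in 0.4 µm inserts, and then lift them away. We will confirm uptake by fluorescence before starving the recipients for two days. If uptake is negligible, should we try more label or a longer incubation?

I would first examine what lies between the source and the recipient. Where a layer limits access, the far side can look empty however much you supply. Microscopists see something similar in rat brain, where vessels tightly sheathed by astrocytes resist staining for a vessel marker, possibly because the antibody cannot reach it.

Your sheath is the insert membrane. It passes albumin-bound fatty acids and exosomes, but perhaps not larger vesicles or droplets. Extra dye or time wouldn't widen the pores, and you might reject a survival benefit from lipid that never arrived.

Neutrophil-conditioned medium can give transfer that is undetectable across these inserts, so run it beside them in your first experiment. Leave labeled, washed donors in dye-free medium for 24 hours. Remove them at 300 × g for five minutes, saving any floating lipid, and verify under the microscope that none remain. Don't filter, freeze or spin harder. Apply 500 µL per well of a 24-well plate and image at 6 and 24 hours. If only the medium delivers lipid, use those recipients for starvation, and take the mismatch as a hint that the carrier is large.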